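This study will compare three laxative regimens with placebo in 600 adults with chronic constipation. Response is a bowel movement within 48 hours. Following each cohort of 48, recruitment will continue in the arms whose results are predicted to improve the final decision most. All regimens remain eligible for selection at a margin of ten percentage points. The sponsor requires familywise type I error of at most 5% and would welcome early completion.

Single-stage error estimates will not be relied upon, because expected-loss dropping can inflate false positives even with the same total and final rule. Preservation of misleading early estimates is the suspected, unconfirmed cause.

After verifying that the single-stage design has error to spare, we will simulate dropping under the null with enrolment fixed at 600. The first stage will grow by one cohort until familywise error is at most 5%. We will then check power. Only afterwards will we select the largest stopping threshold satisfying both requirements, and validate it on independent simulations.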